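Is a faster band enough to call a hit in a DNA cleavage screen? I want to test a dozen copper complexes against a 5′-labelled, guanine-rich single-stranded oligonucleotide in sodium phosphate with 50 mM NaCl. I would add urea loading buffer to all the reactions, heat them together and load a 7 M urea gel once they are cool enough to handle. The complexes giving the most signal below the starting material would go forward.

Not with that preparation. Some guanine-rich oligos fold within minutes of cooling in salt, then run ahead of their true size even in 7 M urea. Yours might, which would make uncut DNA look like a hit. Quench with EDTA, ethanol-precipitate and redissolve in urea buffer containing no salt. With the gel waiting, heat for five minutes at 90 °C and load right away. Include markers and a no-complex lane. Retest promising complexes with different labels on the two ends, and advance those that give fragments from both sides of the cut.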